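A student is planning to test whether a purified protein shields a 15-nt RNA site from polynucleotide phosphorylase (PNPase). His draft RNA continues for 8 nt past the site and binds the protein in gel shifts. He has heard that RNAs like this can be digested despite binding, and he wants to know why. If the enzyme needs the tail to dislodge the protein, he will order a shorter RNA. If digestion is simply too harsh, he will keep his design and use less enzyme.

**1. Why can a site that binds still be digested?**

The cause has not been established. PNPase might start on the tail and push the protein off. It might instead digest RNA that is bound only briefly, in which case tighter binding or gentler digestion could matter more. He cannot base his choice on either explanation.

**2. Which change should he make first?**

He should order an RNA ending 0–1 nt after the site. Whatever the mechanism, removing the flanks can turn a degraded site into one that is at least partly protected. Findings vary among laboratories, so he should digest it beside his otherwise identical tailed RNA.

**3. How should he read that comparison?**

He should measure full-length survival against a lane with protein but no PNPase, and confirm that nothing survives in controls with BSA or nonbinding RNA. If the tailed RNA survives or leaves a protein-dependent fragment, he can keep it. If neither RNA is protected, he should confirm binding and then try less enzyme or a longer site. If only the trimmed RNA survives, he should use it.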